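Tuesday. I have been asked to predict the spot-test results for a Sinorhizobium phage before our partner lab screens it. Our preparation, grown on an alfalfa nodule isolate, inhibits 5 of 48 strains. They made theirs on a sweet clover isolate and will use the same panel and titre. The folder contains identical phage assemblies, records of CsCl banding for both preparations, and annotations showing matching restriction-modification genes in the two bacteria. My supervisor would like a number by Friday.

Each spot score arises when a lawn meets particles built inside some earlier bacterium. That bacterium may have methylated their DNA, altering its protection against restriction. Ordinary assemblies would miss this, banding would not remove it, and gene lists cannot tell me which methylases were active. So nothing in this folder justifies answering "five again".

A host switch can move coverage severalfold, even from roughly 10% to 70%. I will first look for other phages grown on both isolates and use their shifts to judge direction and size. Failing that, I will offer a deliberately wide interval, perhaps 1 to 35 strains. The evidence is sparse, and their stock could stay narrow, especially if the resistant strains lack its receptor.

To settle it, I need both preparations spotted together at equal titre in triplicate, with clear, turbid and absent zones recorded. If they differ, I will plate dilutions to check for replication, then grow each on the opposite host. A range that follows the latest host would indicate a non-genetic effect, though I could not credit methylation without examining native DNA.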